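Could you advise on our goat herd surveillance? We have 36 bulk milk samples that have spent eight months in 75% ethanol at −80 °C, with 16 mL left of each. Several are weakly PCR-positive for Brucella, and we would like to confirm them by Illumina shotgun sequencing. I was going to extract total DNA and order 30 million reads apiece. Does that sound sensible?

Deplete host DNA first, or goat reads may bury your target. Even after this storage, HostZERO can leave Brucella detectable at a few tens of cells per millilitre.

Spin 4 mL at 16,000 × g, remove the ethanol thoroughly, add 200 µL of PBS, and resuspend. Finish depletion before bead beating.

Evidence is limited and partial losses are possible, so pilot paired depleted and undepleted aliquots, with negative milk and controls spiked before preservation. Continue if Brucella reads per million climb clearly above background. Include kit blanks, since apparent Pseudomonadaceae gains may be contamination.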